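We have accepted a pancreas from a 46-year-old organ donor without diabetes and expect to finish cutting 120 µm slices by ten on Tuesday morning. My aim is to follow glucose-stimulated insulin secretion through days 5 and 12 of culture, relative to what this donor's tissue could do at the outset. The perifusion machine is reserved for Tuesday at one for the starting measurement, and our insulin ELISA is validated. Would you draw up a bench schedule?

Change your reservation to Wednesday. On Tuesday the tissue will probably still be stressed from the blade, with a depressed glucose response that three hours of rinsing is unlikely to restore. Starting from that low value would make days 5 and 12 look better than they are.

1. On Monday, coat 35 mm gas-permeable perfluorocarbon dishes with collagen and fibronectin. Avoid submerged transwells, where slice centers may run out of oxygen. Supplement BrainPhys with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials, bringing glucose to 5.5 mM. Before use, add soybean trypsin inhibitor to 100 µg/mL and both aprotinin and chymostatin to 10 µg/mL.
2. On Tuesday at ten, plate a maximum of three slices per dish in 1 mL. Hold them at 30 °C with humidity and atmospheric oxygen, replacing the medium at 8–12 hour intervals.
3. On Wednesday at ten, begin 60–90 minutes of shaking in 37 °C Krebs buffer at 3 mM glucose.
4. By half past eleven, load three or four slices per chamber and wash with the same warm solution at 100 µL/min for 90 minutes.
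5. At about one, begin one-minute collections. Go from 3 mM to 16.7 mM glucose, drop back to low glucose and finish with 30 mM KCl. This run is your baseline.
6. Repeat steps 3 to 5 with other slices on days 5 and 12.

For each run, divide every fraction's insulin by the average basal value, then compare areas under these curves within this donor. Look for flat basal release and distinct rises with glucose and KCl, which need not be biphasic. Plot the unnormalized values too, as high basal release shrinks the ratio.

The one-day recovery rests on sparse evidence from one laboratory, and the best duration is unknown. If you have spare consecutive slices, run some on Tuesday as well to see the difference yourself.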